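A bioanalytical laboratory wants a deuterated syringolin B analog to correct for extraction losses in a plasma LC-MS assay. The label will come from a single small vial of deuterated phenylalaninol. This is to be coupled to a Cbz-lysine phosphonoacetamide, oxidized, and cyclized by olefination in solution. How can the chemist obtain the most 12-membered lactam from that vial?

**Most chemists would first cyclize the simplest precursor at high dilution. What would that cost?**

It would waste roughly four-fifths of the labelled precursor. With 2,4-dimethoxybenzyl (Dmb) on its lysine ε-nitrogen, the same chain gives about four times as much ring, or around 80%. Related Cbz precursors give about 80–90%.

**Would attaching Dmb to the phenylalaninol nitrogen achieve the same thing?**

It would not. Dmb would end up on the amide flanking the aldehyde, and for this particular chain that means unreacted aldehyde and no ring. The vial would be spent on a dead end.

**What should be done before the vial is opened?**

The chemist should combine α-Cbz-lysine, 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol, and hold the mixture at 40 °C overnight. The product is then acylated in aqueous dioxane with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ (1 equivalent). Dmb will come off with Cbz in warm TFA/thioanisole after closure. The labelled phenylalaninol should be committed only to this ε-Dmb acid.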